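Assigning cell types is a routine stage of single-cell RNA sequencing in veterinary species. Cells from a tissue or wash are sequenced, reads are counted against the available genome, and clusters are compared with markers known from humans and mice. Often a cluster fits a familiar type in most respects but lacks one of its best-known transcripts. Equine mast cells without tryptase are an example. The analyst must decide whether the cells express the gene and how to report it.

Read the cluster's strongest markers for a name that does not fit, and establish that gene's identity from the protein it encodes. The customary search moves from the human symbol to unnamed loci and ends by blaming filtering or dropout. It overlooks the possibility that the counts are present under an unrelated gene's symbol. In the horse assembly EquCab3.0, reportedly with NCBI annotation release 103, tryptase appears to have been named RET, making mast cells seem rich in a receptor tyrosine kinase.

Begin by recognising the population without the missing marker. For mast cells, MS4A2, FCER1A, LTC4S, HPGDS and GATA2 serve well. Rank the cluster's markers by fold change and note the biological surprises, giving RET priority in horses.

The decisive step is to obtain the candidate's protein from the very reference that produced the matrix. Length gives an early indication, as tryptases have some 275 residues and RET some 1,100. Alignment with human tryptases should then show extensive homology, with the catalytic histidine, aspartate and serine all preserved. Other releases and providers may already name the gene properly, so relabelling should never be automatic. Changing the sequencing platform, by contrast, will not cure an annotation error.

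Next, plot the candidate under its existing symbol, for instance with Seurat's `FeaturePlot` and `VlnPlot`, and confirm that it overlaps MS4A2 and FCER1A. When protein and expression agree, present it as "tryptase (annotated as RET)" and fix the mapping ahead of any orthologue conversion or pathway analysis. Such an identification is strong, although indirect, and leaves open whether the gene is TPSAB1 or TPSB2.

Finally, recovering a marker does not recover lost cells. Equine lavage tends to yield fewer mast cells and granulocytes by sequencing than by microscopy, so abundance should be judged against matched cytology. Loading within an hour in medium with serum and RNase inhibitor may improve proportions, but the evidence is thin and it has not been shown to help mast cells.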